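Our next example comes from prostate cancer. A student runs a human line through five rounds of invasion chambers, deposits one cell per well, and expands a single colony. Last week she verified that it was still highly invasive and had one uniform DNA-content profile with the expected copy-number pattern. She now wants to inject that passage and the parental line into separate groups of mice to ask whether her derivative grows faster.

Can she credit the tumors to her selected cells? That becomes doubtful when an enriched pool is injected, because leftover parental-like cells can take over in the animal. You would then compare a marker's frequency in the inoculum and in each lesion.

But her culture came from one cell and has just been verified. No parental-like cells were carried along, so tracking would add little. She should go ahead, randomize the mice, and compare tumor incidence and growth as usual. Her conclusion will describe this particular clone.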